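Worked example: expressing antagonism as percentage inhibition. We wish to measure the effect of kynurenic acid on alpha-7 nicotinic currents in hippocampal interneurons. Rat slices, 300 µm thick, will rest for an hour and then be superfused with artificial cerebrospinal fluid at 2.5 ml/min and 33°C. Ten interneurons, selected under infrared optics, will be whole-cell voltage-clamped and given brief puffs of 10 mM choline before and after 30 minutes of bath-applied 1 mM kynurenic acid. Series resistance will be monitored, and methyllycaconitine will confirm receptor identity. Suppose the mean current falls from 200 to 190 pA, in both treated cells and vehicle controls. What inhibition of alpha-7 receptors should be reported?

Let's start with the arithmetic. Treated cells retain 190/200, or 95%, of their current, and so do vehicle controls. We therefore attribute that 5% fall to time or rundown.

Now suppose we have missed a real block. Stable series resistance and methyllycaconitine sensitivity would both look fine if kynurenic acid never reached the receptors. Could that happen? Cells patched under infrared optics usually lie within roughly 100 µm of the surface. For a small, water-soluble molecule, we can take a rough tissue diffusion coefficient of 300 µm²/s. Distance squared divided by that coefficient gives about half a minute, or five minutes across the entire slice. Bath exchange adds a few minutes, and we allow thirty. Uptake would have to remove nearly all of a continuously replenished 1 mM supply, which is implausible for a compound routinely used at this concentration to block glutamatergic transmission in slices.

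We might also worry that the choline puff sweeps antagonist away or outcompetes it. To conceal a substantial block, though, relief would have to be almost complete before the fast alpha-7 current peaks. A brief puff is unlikely to achieve that, particularly for the noncompetitive inhibition proposed for kynurenic acid, although weak, rapidly reversible competition is less well tested by 10 mM choline.

We should report 0% inhibition after vehicle correction, calculated as 100 × (1 − 0.95/0.95), with its confidence interval. Under these conditions, 1 mM kynurenic acid has no detectable effect on choline-evoked alpha-7 currents.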